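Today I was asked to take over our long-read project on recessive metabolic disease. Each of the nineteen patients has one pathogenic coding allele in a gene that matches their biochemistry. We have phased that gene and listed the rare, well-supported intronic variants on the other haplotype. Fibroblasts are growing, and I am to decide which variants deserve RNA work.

Phasing tells me which chromosome to search, but better reads don't improve the predictor. SpliceAI can give a real branchpoint defect a modest score or none at all, so even a generous cutoff could discard the missing allele. I'll keep it for pseudoexons and other splice defects, and build a parallel route with no SpliceAI requirement.

First I'll annotate everything with BPHunter. Alternatively, I could intersect with branchpoints mapped 3–100 bases before acceptors, combining experimental and predicted sites because experimental maps are incomplete. Searching for the consensus 15–40 bases upstream is only an unvalidated fallback.

I'll retain substitutions and deletions touching the branchpoint or the two preceding bases in the transcript's direction, checking each deletion's full span and requiring at least 3 out of 10 in BPHunter.

Whole-motif losses and changes at the branchpoint or −2 rank highest. I'll favor an intron's sole branchpoint, then the two nearest the acceptor where there are at most three. A full or relaxed consensus match, several supporting sources and little population variation all help. Pyrimidine swaps at −2 drop slightly, and conservation can only add credit.

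Next I'll separately flag every new acceptor dinucleotide between branchpoint and natural acceptor, including weak sites.

Both classes get protected assay places, apportioned by segregation and phenotype. Re-sorting the merged list by SpliceAI would undo the whole exercise.

Before ordering primers, I'll check that published variants of both classes come through. That tests my implementation, though it flatters sensitivity because known variants shaped the score. The advantage over permissive cutoffs or newer predictors is unmeasured, so I'll record which route finds each confirmed defect.

The assays must detect exon skipping and retention extending hundreds of bases or the entire intron. I expect many negatives, and missplicing alone won't prove pathogenicity. Insertions are poorly handled, and distal or newly created branchpoints remain outside this search.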